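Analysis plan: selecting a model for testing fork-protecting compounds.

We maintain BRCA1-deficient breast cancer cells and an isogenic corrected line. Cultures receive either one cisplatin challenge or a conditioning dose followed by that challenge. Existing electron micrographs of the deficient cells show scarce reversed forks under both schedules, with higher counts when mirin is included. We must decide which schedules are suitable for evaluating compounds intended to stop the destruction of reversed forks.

**Rationale.** A schedule is suitable only if it produces degradation for a compound to prevent. The existing counts cannot establish this. Conditioning may increase PRIMPOL repriming, and MRE11 also acts on that gap-forming pathway. Mirin could thus raise reversal where few reversed forks would otherwise have formed.

**Primary endpoint.** We will measure nascent DNA loss under each schedule, with and without mirin. Cells will receive IdU for 20 minutes, followed by CldU plus cisplatin for 60 minutes. Only IdU tracts on two-color fibers will be measured. Singly challenged deficient cells should show mirin-sensitive shortening of roughly 30%. If this control fails, we will not interpret intact tracts elsewhere.

**Formation endpoint.** We will image both lines under both schedules, all without mirin. The key contrast is between schedules in the corrected line, where reversed forks are protected. Because proficient cells adapt more weakly, independent replicates will be planned to detect a relative decline of about a third.

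**Supporting endpoint.** Every sample will be scored for internal single-stranded gaps on daughter arms, excluding junction gaps. S1 nuclease shortening of fibers will provide confirmation. We will also rescore the existing images, since fewer gapped forks with mirin would reveal an effect beyond arm protection.

**Genetic check.** If repriming is responsible, PRIMPOL depletion should restore degradation in conditioned deficient cells. Overexpression in corrected cells should increase gaps and lower reversal.

**Decision rule.** A schedule qualifies if it gives low reversal and shortened tracts, both rescued by mirin. It will be set aside as suppressed formation if tracts remain intact, gaps increase and reversal declines in corrected cells, regardless of mirin rescue. Mixed patterns will remain unclassified.

**Limits.** Intact tracts exclude only extensive degradation. These expectations rest on few cell lines, and redirection by mirin is unproven, since the drug might simply keep gaps too small to see.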